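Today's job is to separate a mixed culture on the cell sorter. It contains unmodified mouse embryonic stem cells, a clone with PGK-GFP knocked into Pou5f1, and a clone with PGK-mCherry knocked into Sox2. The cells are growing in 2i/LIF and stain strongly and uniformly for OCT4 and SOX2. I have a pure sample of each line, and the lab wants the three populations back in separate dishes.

The usual approach is to read colour as genotype, which fails if a reporter's host gene has yet to turn on strongly. In early embryos, PGK reporters can stay dim until around the 8-cell stage at Pou5f1 and until the blastocyst at Sox2. My stem cells already express both genes strongly, so there is no onset to wait for. I will set gates with the three pure samples, collect live single cells as green, red or dark, and check purity by rerunning a little of each fraction.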